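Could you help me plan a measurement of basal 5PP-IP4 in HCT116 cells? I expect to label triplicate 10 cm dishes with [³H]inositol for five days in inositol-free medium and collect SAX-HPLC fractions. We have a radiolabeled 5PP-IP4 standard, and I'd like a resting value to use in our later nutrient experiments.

Add triplicate dishes of IP6K1/IP6K2 double-knockout cells, because wild type alone may give you an overestimate. Their IP7 and IP8 should be undetectable, with normal IP6 and major IP5.

Obtain radiolabeled I(2,3,4,5,6)P5 too. Make sure your two standards separate and that each matches a sample peak between the major IP5 and IP6. Sum those peaks individually, since the minor IP5 goes up in the knockout while your target goes down.

Divide the target counts by each dish's lipid counts, then divide the knockout mean by the wild-type mean to get R. The net IP6K-dependent share is 1 − R. Expect a large drop that stops short of baseline.

Why would any signal survive without the kinases? Most likely another IP5 isomer elutes at the same position, although its identity has yet to be determined. Your standard shows where 5PP-IP4 runs but cannot exclude other compounds there.

Assign the entire peak to 5PP-IP4 only if it disappears in the knockout on your gradient. Otherwise, use the IP6K-dependent difference as your resting value and record the rest as unidentified.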